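When does a standard treatment stop a sample from representing its source? Mosquito researchers often make artificial blood meals with plasma heated to 56 °C. The insects still feed, but some blood components are disabled, and many genes respond less than they would to unheated plasma. Real responses to blood are then missed.

Heat acts selectively, so material that remains usable may lack the very thing being studied. Users of our blotting service should bear this in mind for requests like the following.

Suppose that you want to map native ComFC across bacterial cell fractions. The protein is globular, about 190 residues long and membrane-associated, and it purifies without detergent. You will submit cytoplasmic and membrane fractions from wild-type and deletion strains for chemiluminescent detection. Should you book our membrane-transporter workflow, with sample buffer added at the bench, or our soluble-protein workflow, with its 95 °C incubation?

The workflows differ by a heating step, which can remove a vulnerable target from view while the bulk of the sample runs normally. Your fractions stand where the plasma did, and a normal total-protein stain is no more reassuring than a well-fed mosquito. A minor pool of ComFC, or the whole signal, could be scored as absent.

Start with the transporter workflow. Although skipping the boil is usually reserved for proteins with several transmembrane helices, boiling can erase ComFC's band too. Evidence is confined to one protein and antibody, and the mechanism is unsettled, so ask for both treatments on your first gel. Sonicate on ice with protease inhibitors before fractionating. We will split the fractions in reducing Laemmli buffer and compare 10–15 minutes at room temperature with five minutes at 95 °C. Book later runs under the condition giving the strongest band that your deletion strain lacks.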